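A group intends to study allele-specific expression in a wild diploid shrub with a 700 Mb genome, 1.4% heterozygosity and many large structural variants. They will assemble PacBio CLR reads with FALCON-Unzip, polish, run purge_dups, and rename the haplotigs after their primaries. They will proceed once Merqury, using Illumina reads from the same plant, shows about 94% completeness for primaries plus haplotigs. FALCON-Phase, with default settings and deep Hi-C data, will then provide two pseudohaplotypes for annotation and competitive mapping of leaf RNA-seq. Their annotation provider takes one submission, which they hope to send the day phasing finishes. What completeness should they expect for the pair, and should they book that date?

The 94% figure will describe all primaries plus all haplotigs, whereas annotation will use the two sequences that FALCON-Phase emits. The figure carries over only if phasing preserves the sequence it receives.

FALCON-Phase aligns haplotigs to their primaries, filters the placements, cuts the primaries into corresponding blocks and uses Hi-C contacts to assign each pair of blocks to the two phases. Haplotigs that cannot be placed acceptably, or that are nested within other placements, can be left out. Where no haplotig is placed, both pseudohaplotypes receive the primary sequence. Renaming makes the purged haplotigs eligible for placement but does not ensure that they align, and large structural variants make fragmented or ambiguous alignments more likely. Deep Hi-C improves phase assignment without restoring anything discarded earlier.

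Merqury would register that loss, since omitted haplotigs carry k-mers unique to one allele. With evenly scattered heterozygosity of 1.4%, about a quarter of 21-mers overlap a variant, so one perfect haplotype holds only about 80% of the distinct diploid k-mers. Clustered variants would raise that somewhat. The pair could therefore fall anywhere from near the primary-only value, perhaps the upper seventies, to about 94%. The stated facts cannot fix the number, but a material drop is a real risk. Residual CLR errors are already reflected in the initial score, and the Illumina reads come from the same plant, so neither adds a further discrepancy.

The loss would also reach the biological result. Where both pseudohaplotypes carry the same allele, competitive mapping cannot distinguish the true alleles, and genes confined to omitted haplotigs would miss the only annotation round.

The group should treat 94% as an approximate ceiling and should not book that date. They should first run Merqury on the final pair, comparing it with the input. If completeness is essentially retained, they can submit. If it falls, they should recover the omitted haplotigs, placing them where possible and including the rest as alternate contigs, before sending the assembly.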